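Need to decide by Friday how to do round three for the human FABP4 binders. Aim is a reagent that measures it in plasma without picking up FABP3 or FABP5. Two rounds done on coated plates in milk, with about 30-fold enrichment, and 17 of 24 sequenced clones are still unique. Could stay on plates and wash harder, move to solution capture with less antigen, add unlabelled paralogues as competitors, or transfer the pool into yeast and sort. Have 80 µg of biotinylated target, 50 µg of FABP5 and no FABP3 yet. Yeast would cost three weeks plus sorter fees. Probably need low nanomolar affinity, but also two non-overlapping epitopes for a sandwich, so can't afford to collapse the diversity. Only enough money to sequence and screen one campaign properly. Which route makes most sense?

Go with solution capture plus paralogue competition, which favours native FABP4 and lets you keep stringency moderate. Harsher plate washes risk enriching binders to denatured protein.

1. Order human FABP3 today and bank the round two pool.
2. Deplete on streptavidin beads, blocking with BSA, since milk contains biotin and bovine FABP3.
3. Preincubate with 500 nM of each paralogue, then add 20 nM biotinylated FABP4 for an hour. One millilitre takes about 7.5 µg per competitor and 0.3 µg of target.
4. Capture briefly and wash eight times, alongside a no-antigen control.
5. Screen about 190 clones against all three proteins, sequence and rank by off-rate. Titrate finalists against both paralogues as you do FABP4, then test pairs, finishing in plasma.

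If FABP3 is late, compete with FABP5 alone, but counterscreen on FABP3 before paying for sequencing. Clones that bind a relative in the blocker can survive panning, so don't assume two rounds in milk removed them. Save yeast for affinity maturation if your best pair lacks sensitivity.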